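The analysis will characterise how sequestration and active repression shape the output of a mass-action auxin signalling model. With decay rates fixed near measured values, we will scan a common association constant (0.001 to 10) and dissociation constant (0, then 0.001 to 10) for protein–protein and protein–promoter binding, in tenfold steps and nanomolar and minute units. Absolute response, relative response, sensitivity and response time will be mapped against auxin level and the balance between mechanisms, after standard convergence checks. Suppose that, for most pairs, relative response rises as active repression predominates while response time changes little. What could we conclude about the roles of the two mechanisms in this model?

The shared constants tie the affinity of Aux/IAA for ARF to that of ARF for the promoter, so the scan covers only a slice of parameter space. Could that tie itself produce the trend? A simple equilibrium version, with Aux/IAA in excess, shows what each affinity does. Let a be ARF scaled by its promoter affinity, r be Aux/IAA scaled by its ARF affinity, and λ be the weight on sequestration. Output then goes as a/[1 + a + λr + (1−λ)ar].

Shifting towards active repression replaces r with ar, which deepens basal repression and raises relative response whenever a exceeds one. Changing protein–protein affinity separately rescales r in both terms, altering the size of the effect and the auxin range over which it appears, but leaving its direction unchanged. The direction depends on promoter occupancy, which the scan already varies through nonzero dissociation-to-association ratios spanning eight orders of magnitude. Equal constants are therefore not what creates the trend, and the simplification can stand.

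We would conclude that, over most of the scanned range, the balance of mechanisms controls response amplitude far more than timing. Active repression gives greater fold induction because it silences ARF already on the promoter, lowering output without auxin. Sequestration must deplete free ARF enough to empty the promoter, and is leakier when binding is tight. Exceptions should cluster where promoter binding is weak. A larger relative response need not mean a larger absolute response or greater sensitivity, so those will be read from their own maps.

The nearly constant response time would indicate that the pace is set mainly by steps common to both mechanisms, most plausibly the fixed turnover of Aux/IAA and the output. In this model, shifting towards active repression can thus increase the contrast between uninduced and induced states at little cost in speed.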